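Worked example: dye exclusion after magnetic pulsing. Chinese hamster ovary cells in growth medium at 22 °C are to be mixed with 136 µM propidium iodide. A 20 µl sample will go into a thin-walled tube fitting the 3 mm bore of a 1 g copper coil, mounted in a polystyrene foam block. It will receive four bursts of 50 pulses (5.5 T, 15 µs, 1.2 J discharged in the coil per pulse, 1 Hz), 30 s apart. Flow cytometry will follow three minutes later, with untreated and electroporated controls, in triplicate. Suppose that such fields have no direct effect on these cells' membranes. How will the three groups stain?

If the field does nothing to membranes, my first thought is that pulsed cells should exclude dye, but I need to follow the energy. Two hundred pulses at 1.2 J put 240 J into the coil in about five minutes. A gram of copper takes about 0.39 J per degree, and the sample adds only 0.08. Allowing a little for the tube, I get roughly 0.5 J per degree, so each pulse adds over 2 °C and one burst would add about 120 °C without losses.

Can the heat escape fast enough? Foam around such a small coil conducts only a few milliwatts per degree. The leads and exposed surfaces might bring that to roughly 10 to 20, against an input of 1.2 W during bursts and about 0.8 W overall. That still suggests a rise of roughly 40 to 80 °C on average, with higher peaks. To stay below about 42 °C, I would need around 60 milliwatts per degree, which this insulated mounting is unlikely to supply. The 30 s pauses allow only partial cooling.

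Could the sample lag safely behind? With 20 µl in a thin, closely fitting tube, I estimate equilibration in seconds to tens of seconds, well within the run. It will probably exceed 60 °C, where membranes fail quickly. Propidium iodide at 136 µM is ample, and three minutes is enough to stain damaged cells.

I therefore expect untreated cells to be mostly negative, electroporated cells to be largely positive, and magnetically pulsed cells also to be strongly positive, probably nearly all of them, with altered scatter and debris. That staining would reflect heat killing. To test the field itself, I would actively cool the coil or space the pulses much further apart, check the temperature in a dummy sample with a fibre-optic probe, and include a temperature-matched control without the field.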